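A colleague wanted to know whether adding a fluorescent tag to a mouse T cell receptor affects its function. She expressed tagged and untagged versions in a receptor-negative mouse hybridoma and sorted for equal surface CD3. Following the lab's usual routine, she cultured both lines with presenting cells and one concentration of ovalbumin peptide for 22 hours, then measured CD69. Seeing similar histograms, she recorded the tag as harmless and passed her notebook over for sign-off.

The experiment establishes that the tagged receptor responds. It leaves open whether the tag reduces sensitivity. Over 22 hours, CD69 can approach its ceiling in both lines, even if one signals much less efficiently. With a single peptide concentration, such a defect could easily go unseen.

The essential revision is to harvest early, provisionally at 4 hours. That figure rests on limited evidence in human Jurkat cells, so she should first sample the hybridoma at 2, 4, 6 and 20 hours. She should select a time when the stronger line has cleared background and is still gaining CD69.

At that time, she should compare a peptide dilution series in triplicate, measuring both fluorescence intensity and percentage positive. Vehicle, receptor-negative and plate-bound anti-CD3 controls need the same incubation, since a long anti-CD3 stimulation could disguise a generally slow line.

If ligand binding and anti-CD3 responses agree, the cost of the tag is the tagged receptor's required dose divided by the untagged receptor's dose for an equal response. Sign-off should wait for that ratio.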